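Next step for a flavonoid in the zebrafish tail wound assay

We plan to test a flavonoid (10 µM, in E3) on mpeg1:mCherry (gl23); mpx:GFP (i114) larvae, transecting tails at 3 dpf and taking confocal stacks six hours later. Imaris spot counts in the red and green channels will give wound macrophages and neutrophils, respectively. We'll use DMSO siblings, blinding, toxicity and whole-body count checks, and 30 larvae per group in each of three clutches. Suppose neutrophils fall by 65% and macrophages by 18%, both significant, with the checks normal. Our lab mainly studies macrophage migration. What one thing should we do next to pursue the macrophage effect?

Before choosing a follow-up, consider what could produce a small red decrease beside a large green one. General sickness or loss of cells is unlikely given your normal toxicity checks and whole-body counts. Chance and scoring bias are also poor explanations with blinded siblings across three clutches. Macrophages could be responding secondarily to having fewer neutrophils at the wound, but that only becomes worth testing once you know the missing red spots were macrophages.

That is the part I would question. A red Imaris spot is an object bright enough in mCherry, driven here by an mpeg1 promoter fragment. Such reporters need not be perfectly exclusive between closely related larval myeloid cells, and mCherry persists after transcription stops. Any neutrophil carrying enough red signal, through reporter expression or bleed-through, enters both totals when the channels are counted independently. Your whole-body counts would not reveal this, because those cells would still be present elsewhere in the fish.

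The sizes make this relevant. If neutrophils made up about 28% of the red wound spots in controls, losing 65% of them would give your entire 18% decrease with no change in macrophages. Half that overlap would explain half the effect, and a six-hour wound is rich in neutrophils. I cannot tell whether your overlap is that large, but it is a real risk, and you already have the images to find out.

So the next step is to rescore the existing stacks cell by cell in both channels, still blinded, and compare treatments for red-only, green-only and double-positive cells. Inspect the double positives in individual slices, since macrophages can show dim GFP or contain engulfed green debris, whereas neutrophils should have bright GFP throughout. If the decrease persists after removing neutrophils from the red count, you have a macrophage phenotype to pursue. If it disappears, the evidence points to a neutrophil effect. I am confident this is the best use of your next few days.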